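How much can deleting one amino acid break? The protein 14-3-3 grips certain phosphorylated protein tails. Removing the residue after the phosphoserine can seem to abolish binding in cells, although a synthetic phosphorylated tail binds only moderately less well. The deletion also hinders addition of the phosphate, so the cell reports two defects as one.

In general, a forecast based on an alteration's intended effect can fail if an earlier step suffers too.

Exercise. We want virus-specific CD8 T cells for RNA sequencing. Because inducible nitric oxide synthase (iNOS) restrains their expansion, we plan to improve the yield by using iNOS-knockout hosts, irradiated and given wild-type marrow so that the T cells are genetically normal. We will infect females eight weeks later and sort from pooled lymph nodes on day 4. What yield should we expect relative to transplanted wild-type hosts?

Solution. This forecast also takes an earlier step for granted. A tail needs its phosphate before it binds, and T cells must gather in a node before they multiply there. Preparing the host, like shortening the tail, could damage the prerequisite.

The analogy cannot supply the outcome, which is particular to these mice. Irradiated iNOS-deficient hosts can fail to trap lymphocytes, although intact knockouts trap normally. The evidence is thin, and the suggested cause, poor vessel dilation, is untested. Be prepared for a smaller harvest, which would misleadingly suggest that iNOS promotes expansion.

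Before booking the sequencing, pilot both chimera types beside unirradiated mice of both genotypes, each with uninfected controls. Within every group, divide infected by uninfected geometric mean cell counts from the same set of nodes. A ratio near one, while controls swell, means failed trapping. Treat yield as a measure of expansion only if swelling is comparable.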